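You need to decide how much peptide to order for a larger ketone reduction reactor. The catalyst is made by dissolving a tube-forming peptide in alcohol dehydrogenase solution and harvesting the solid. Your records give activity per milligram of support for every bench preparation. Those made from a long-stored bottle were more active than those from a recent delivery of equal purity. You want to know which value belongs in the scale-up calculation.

The older bottle's advantage suggests partial assembly in storage, leaving less monomer to inhibit the enzyme. Neither value is safe for scaling yet. Because inhibition depends on the enzyme, compare fresh peptide and isolated tubes at equal concentrations against enzyme alone. If only fresh peptide suppresses activity, assemble the tubes separately, ultracentrifuge them, and replace the supernatant with fresh buffer before introducing dehydrogenase. Remeasure activity per milligram of support across independent lots. Divide the reactor's required activity by that figure, then allow for peptide discarded during purification.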